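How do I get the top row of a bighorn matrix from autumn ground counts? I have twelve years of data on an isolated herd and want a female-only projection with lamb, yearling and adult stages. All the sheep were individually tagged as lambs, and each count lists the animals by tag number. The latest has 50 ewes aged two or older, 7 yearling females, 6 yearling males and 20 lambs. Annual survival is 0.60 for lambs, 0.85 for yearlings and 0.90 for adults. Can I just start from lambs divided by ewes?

Yes, you can. The thing to establish with composition counts is how the animals were aged. When observers rely on horns and body size, they often enter yearlings of both sexes as ewes, which depresses the ratio by an unknown amount even if the form has a yearling column. Your sheep were tagged as lambs and are recorded by number, so their ages are known and the ordinary calculation applies.

1. Calculate R = lambs / adult ewes for each autumn. Your latest value is 20/50 = 0.40. The 13 yearlings stay out of the denominator.

2. Multiply by 0.5, assuming half the lambs are female. That gives 0.20 daughters per adult ewe.

3. Allow for survival to the census at which the new lambs are counted. With yearling and adult survivals SY and SA, the top row is [0, 0.5 × R × SY, 0.5 × R × SA], using next autumn's R. The first entry is zero because this year's lambs will only be yearlings. The second is positive because this year's yearlings will have joined the adults in your denominator.

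4. Fill in the numbers. If R stays at 0.40, the top row is [0, 0.17, 0.18]. The second row is [0.60, 0, 0], and the third is [0, 0.85, 0.90].

5. Confirm that the calculation returns what you counted. Fifty adult females times 0.20 gives 10 female lambs, which is half of your 20.

6. Multiply the matrix by your vector of female lambs, yearlings and adults to advance one year. Its dominant eigenvalue gives long-term growth if the rates stay constant. Use all twelve annual ratios to see how much that answer depends on good and bad years.

Known ages do not protect against overlooking lambs, so compare repeat counts within a season if you have them.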